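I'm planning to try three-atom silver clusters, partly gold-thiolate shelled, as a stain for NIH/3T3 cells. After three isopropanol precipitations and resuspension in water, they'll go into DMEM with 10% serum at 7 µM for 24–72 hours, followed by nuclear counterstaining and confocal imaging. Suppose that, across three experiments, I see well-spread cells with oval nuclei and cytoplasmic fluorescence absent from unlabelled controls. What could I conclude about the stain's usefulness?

Let's start with what else could make the cytoplasm glow. Cells have their own fluorescence, especially under ultraviolet excitation, and a nuclear dye can bleed into another channel. But our unlabelled controls, counterstained and imaged at the same settings, contain both sources and show no such signal. The clusters would have to raise autofluorescence dramatically to fake the result, which is unlikely in cells that look normal. Bleed-through would also be strongest in the nucleus.

Next we can ask whether we are seeing leftover reagents or material stuck on the surface. Three precipitations should remove most soluble leftovers, and ordinary thiols and metal salts are poor fluorophores anyway. Serum proteins will probably coat the clusters, but that is part of how they reach the cell and evidently leaves useful emission. Surface deposits would tend to give outlines or specks on both cells and glass, whereas confocal sections showing signal around the nucleus support uptake. Much of it may sit in endosomes, so we shouldn't equate cytoplasmic with free in the cytosol.

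Could the silver be harming the cells? At 7 µM, substantial release of silver ions could matter, but thiolate binding, serum and chloride all hold free silver down. Serious toxicity over one to three days would usually produce rounding, detachment and condensed nuclei. We see the opposite in three experiments, although subtler effects on growth or metabolism would escape this readout.

We can therefore conclude that the preparation works as a reproducible cytoplasmic fluorescent stain for NIH/3T3 cells at 7 µM in serum-containing medium over 24–72 hours, is compatible with nuclear counterstaining, and causes no obvious morphological damage. That is a sound demonstration of usefulness. Claims about organelle targeting, unchanged viability or better photostability than existing dyes would each need their own measurement.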